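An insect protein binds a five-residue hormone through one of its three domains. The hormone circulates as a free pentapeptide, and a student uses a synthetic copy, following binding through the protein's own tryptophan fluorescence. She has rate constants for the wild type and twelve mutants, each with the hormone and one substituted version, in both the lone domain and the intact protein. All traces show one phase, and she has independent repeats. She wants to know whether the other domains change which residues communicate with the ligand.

**1. When would this comparison need an additional ligand?**

It would if the peptide were a minimal, dye-labeled fragment of a larger partner. Couplings belong to the entire complex, so strong ones can disappear when such a fragment is extended, even at similar affinity. A longer peptide must then be tested before neighboring domains get the credit.

**2. Does she need one?**

No. Her five residues are the whole natural hormone, and they carry no dye. There is no missing flanking sequence to restore and no label to move. She can compare the constructs directly with the data she has.

**3. How should she analyze them?**

She calculates each Kd as koff/kon, then each coupling as RT ln[(Kp × Kl)/(Kw × Kpl)]. The subscripts denote protein mutant, ligand mutant, wild-type pair and double mutant, and negative values mean greater than additive weakening. She subtracts the lone domain's coupling from the intact protein's and propagates the errors. Reproducible differences clearly exceeding those errors support an effect of the other domains on coupling to this hormone.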